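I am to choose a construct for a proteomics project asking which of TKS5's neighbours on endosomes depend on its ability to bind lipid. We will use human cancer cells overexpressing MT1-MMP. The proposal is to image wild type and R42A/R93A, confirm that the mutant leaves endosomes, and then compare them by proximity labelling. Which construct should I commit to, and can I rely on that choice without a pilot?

The double mutant would confound my hit list, because it also loses MT1-MMP association. R42A loses lipid-strip binding but keeps that association and most endosomal recruitment. R93A keeps most strip binding but loses association and recruitment.

I can count on that pattern in cells like ours. I can't assume an equally clean split on bilayers, since strips are qualitative, or that our labelling tag is harmless. Those need a small check of liposome binding, co-immunoprecipitation and localisation across wild type and all three mutants.

I'll build R42A to probe lipid binding and R93A to probe the partner, and run that check before booking mass spectrometry.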